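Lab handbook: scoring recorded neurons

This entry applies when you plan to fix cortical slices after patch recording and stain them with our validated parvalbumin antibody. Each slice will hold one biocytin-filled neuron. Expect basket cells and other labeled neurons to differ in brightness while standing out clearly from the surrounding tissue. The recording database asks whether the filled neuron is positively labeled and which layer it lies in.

The database asks for identity and position only. Parvalbumin stains can disagree about which retinal cells are bright, so ranking expression needs a second antibody. Recognizing clearly labeled cells needs just one.

1. Stain as usual, because the antibody is validated for this purpose.
2. Image biocytin and parvalbumin sequentially in well-separated channels, so the fill cannot mimic labeling.
3. Check overlap through the stack, to exclude an overlying neighbor.
4. Record the layer and enter any clearly labeled neuron as positive, since its brightness rank changes neither answer.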